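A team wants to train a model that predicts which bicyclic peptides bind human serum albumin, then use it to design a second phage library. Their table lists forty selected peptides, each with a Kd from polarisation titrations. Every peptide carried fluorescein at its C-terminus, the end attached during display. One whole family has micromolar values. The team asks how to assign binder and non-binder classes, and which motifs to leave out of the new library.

**1. What would a model trained on this table learn?**

It would learn which C-terminal conjugates bind. Tolerance of phage attachment does not guarantee tolerance of dye, which can push a tight binder into the micromolar range. If relatives share that sensitivity, the model could steer the library away from its best motif.

**2. What must happen before classes are assigned?**

The team should mark the weak entries as unresolved and measure those peptides unlabelled by surface plasmon resonance, alongside members of the stronger families. Titrating albumin into about 1 nM of matching N-terminal conjugates adds a useful check, since a shift well beyond replicate noise implicates the label. Repeating the original titrations cannot reveal the problem. Too little is known about its frequency to assume it is absent or to apply a blanket correction.

**3. When may a motif be excluded?**

Exclusion is justified only when peptides bearing it also prove weak unlabelled, as they may, because avidity lets weak binders survive panning. Unlabelled affinities should override conjugate values, and unresolved entries should stay out of training.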